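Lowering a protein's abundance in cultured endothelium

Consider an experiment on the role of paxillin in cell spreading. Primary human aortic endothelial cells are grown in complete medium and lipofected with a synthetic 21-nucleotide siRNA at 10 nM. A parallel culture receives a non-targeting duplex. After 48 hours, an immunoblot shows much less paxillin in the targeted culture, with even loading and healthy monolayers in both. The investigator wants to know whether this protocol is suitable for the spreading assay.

The protocol is suitable as it stands. Whether lipofection of these cells needs special measures depends on the cargo. When a plasmid is introduced, cytosolic DNA can engage cGAS–STING and the kinases TBK1 and IKKε, and the resulting interferon response probably limits transgene expression. That is the setting for a low DNA dose and a day of treatment with the kinase inhibitor MRT67307.

Here the cargo is a short RNA duplex. It supplies no DNA for cGAS to detect, and there is no transgene whose expression must be rescued. A kinase inhibitor would merely add another perturbation, and the loss of paxillin can be read as ordinary knockdown.

Continue with the standard procedure. Transfect targeting and control duplexes at the same concentration, change the medium as the reagent's instructions direct, and replate equal numbers of cells for the spreading assay at 48 hours. Keep some cells from each experiment to quantify paxillin against a loading control. Confirm any change in spreading with a second, independent siRNA to guard against off-target effects.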